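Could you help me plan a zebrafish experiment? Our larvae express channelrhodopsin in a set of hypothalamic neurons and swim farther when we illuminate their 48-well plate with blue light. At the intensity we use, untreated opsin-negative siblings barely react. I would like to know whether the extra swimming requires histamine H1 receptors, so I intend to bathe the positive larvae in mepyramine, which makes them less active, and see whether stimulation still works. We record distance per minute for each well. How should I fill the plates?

Give half of each plate to opsin-negative siblings, and treat half of each genotype with mepyramine and half with vehicle. Larvae can see blue light, and their indifference to it when untreated may not hold under the drug. If drugged siblings also swim more during illumination, testing positives alone could make a blocked effect appear resistant.

Scatter the four conditions across the wells, match previous light exposure, and run one off, on, off programme at uniform intensity. Take each larva's illuminated distance per minute minus its baseline, keeping the original units. Compare drugged and vehicle siblings first. The evidence for this problem is slight and comes from mice, so let that comparison show whether it affects your fish.

For each bath, calculate the mean change in positives minus the mean change in siblings, with a confidence interval. The difference between those two estimates tests attenuation, and pilot plates will tell you how many larvae it needs. Conclude that stimulation still works only if drugged positives reliably exceed drugged siblings. An imprecise difference leaves H1 dependence undecided.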